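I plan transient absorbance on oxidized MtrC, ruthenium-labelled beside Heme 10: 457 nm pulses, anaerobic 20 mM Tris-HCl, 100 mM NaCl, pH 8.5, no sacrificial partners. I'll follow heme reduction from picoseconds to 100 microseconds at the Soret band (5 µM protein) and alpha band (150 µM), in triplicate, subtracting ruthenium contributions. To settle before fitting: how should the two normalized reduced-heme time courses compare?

Both bands report the same reduced hemes, and transfer within one molecule is independent of concentration. Could exchange between proteins matter at 150 µM? Even a generous rough rate constant of 10⁷ M⁻¹ s⁻¹ gives one transfer per 700 µs, beyond my window and far slower than the expected charge separation and most recombination. Faster exchange would need persistent complexes with hemes in contact, which is unlikely for soluble, negatively charged MtrC in 100 mM salt.

The two normalized time courses should therefore overlay within noise, with the same rise and decay, and I can fit them together using shared rate constants and separate amplitudes.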